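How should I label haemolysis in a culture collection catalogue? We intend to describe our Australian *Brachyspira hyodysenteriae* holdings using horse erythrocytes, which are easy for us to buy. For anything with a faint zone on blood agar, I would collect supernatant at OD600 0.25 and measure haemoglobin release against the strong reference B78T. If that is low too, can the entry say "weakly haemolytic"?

Add a denser harvest before you write the entry. In European material assayed on sheep erythrocytes, an isolate can be weak on agar and at OD600 0.25, yet equal B78T at 0.55. Agreement between your two tests would not reveal that behaviour. Whether it carries over to Australian lineages or horse cells is unproven, but the same densities are the place to start.

Collect supernatants at OD600 0.25 ± 0.05 and 0.55 ± 0.05 from each candidate, B78T and a known weak strain. Include fresh broth and 2% Triton-X controls, read at 450 nm, and compare with B78T separately at each density. Since you are using horse cells, check that they clearly separate B78T from the weak strain.

If a candidate draws level, run twofold dilutions of its supernatant beside those of B78T, because unequal samples can look alike when both lyse nearly every cell. A match that vanishes at partial lysis does not show equal activity.

List both results and the blood species in the catalogue, and reserve an unqualified "weakly haemolytic" for isolates that stay low in both harvests.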